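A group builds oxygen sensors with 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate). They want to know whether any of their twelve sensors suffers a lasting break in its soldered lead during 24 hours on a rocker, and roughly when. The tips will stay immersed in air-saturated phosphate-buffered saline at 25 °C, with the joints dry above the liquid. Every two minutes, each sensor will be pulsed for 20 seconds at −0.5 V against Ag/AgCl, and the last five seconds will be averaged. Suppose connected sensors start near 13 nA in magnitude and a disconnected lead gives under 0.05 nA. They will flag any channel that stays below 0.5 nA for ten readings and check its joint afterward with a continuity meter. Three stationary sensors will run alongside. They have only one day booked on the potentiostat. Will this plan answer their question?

A connected sensor starts about 26 times above the flagging threshold, and a disconnected one lies at least ten times below it. To mislead this test, something must either remove more than 96% of an intact sensor's current for about twenty minutes or sustain a substantial current through a broken lead.

Oxygen depletion is the main candidate for the first. Diffusion across 600 µm of hydrogel is slow, so the 100 seconds between pulses may not fully restore the oxygen near the platinum, and readings may drift downward. However, a 50 µm electrode draws oxygen from a roughly hemispherical region and approaches a finite current even under continuous polarization. With an air-saturated bath and the electrode off for five sixths of the time, a 26-fold fall is implausible. Changes in hydration, platinum activity or stirring could spoil a calibration, but in clean buffer at constant temperature they should also fall well short of that margin.

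A break could be concealed if saline bridged the gap, but the joints remain dry above the liquid. A cracked joint that repeatedly regains contact could escape the ten-reading rule, although the stated question concerns lasting breaks. The same rule usefully rejects brief electrical disturbances from the rocker. A general instrument failure would also appear in the three stationary sensors, and the continuity check would help separate a failed joint from a loose connector elsewhere.

The timing is adequate as well. The first low reading in a flagged run locates the loss of contact to about two minutes. Only a break in roughly the final twenty minutes would have too few readings to trigger a flag, and it would still be visible at the end of the trace.

None of these effects is likely to blur the distinction between a connected and a disconnected lead, and refining the pulse schedule would spend scarce instrument time on accuracy the question does not need. The plan is very likely to answer it and should run unchanged.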